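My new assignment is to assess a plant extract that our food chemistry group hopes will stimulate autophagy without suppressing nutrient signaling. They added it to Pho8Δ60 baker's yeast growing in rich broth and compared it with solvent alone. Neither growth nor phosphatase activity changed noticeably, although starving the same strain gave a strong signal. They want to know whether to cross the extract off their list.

The unchanged growth matters, because these cells were diluting any activated enzyme throughout the exposure. Excess signal should settle near flux × doubling time / ln 2, which is only about two hours' worth in fast cultures. A modest effect could vanish into background even though both groups grow alike. The starved cells kept their enzyme, so they cannot vouch for sensitivity during growth.

I will split three log-phase cultures in synthetic medium at OD600 0.3 into extract and solvent groups, each with and without 200 mM fresh hydroxyurea to stop division. I will follow OD and measure protein-normalized activity at zero, four and eight hours. Rapamycin is no substitute, since it would trigger autophagy by itself.

Induction should appear as a rise with extract while the arrested solvent group stays level. I will check Sch9 Thr737 phosphorylation to confirm that TORC1 remains active.

I am borrowing an approach supported by a single Atg13 mutant, so I will verify any hit by looking for autophagic bodies in pep4Δ cells given extract alone. Meanwhile, the extract stays on the list.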